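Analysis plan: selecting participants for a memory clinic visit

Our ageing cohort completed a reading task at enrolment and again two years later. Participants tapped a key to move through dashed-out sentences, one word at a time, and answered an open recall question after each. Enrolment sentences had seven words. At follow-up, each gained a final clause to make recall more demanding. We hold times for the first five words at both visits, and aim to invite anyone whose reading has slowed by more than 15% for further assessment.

Invitations will be based on a retest with seven-word sentences under the enrolment procedure. For each person, we will calculate d, the retest minus enrolment difference in mean log reading time, and invite those for whom 100 × (exp(d) − 1) exceeds 15.

The existing follow-up could conceal decline. Extending sentences can reduce times on their untouched opening words by around a quarter despite harder recall, enough to erase a 30% slowing. That estimate is too provisional for individual correction. We will check it by randomly assigning both lengths to separate volunteers.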